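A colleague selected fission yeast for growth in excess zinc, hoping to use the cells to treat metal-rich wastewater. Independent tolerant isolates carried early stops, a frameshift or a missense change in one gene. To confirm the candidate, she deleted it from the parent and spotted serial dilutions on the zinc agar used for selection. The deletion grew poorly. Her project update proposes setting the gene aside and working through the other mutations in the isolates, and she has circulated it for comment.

Keep the candidate, because none of the selected mutations has been tested. Early stops and frameshifts need not abolish all activity, and they can confer tolerance even where deletion causes sensitivity.

She should introduce the exact missense change and an early stop separately at the parent's native locus. She should then spot these beside the parent and the original isolates, with and without the selecting zinc dose, keeping the deletion for comparison. A reconstruction that matches its isolate shows that the allele is sufficient, however badly the deletion grows.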